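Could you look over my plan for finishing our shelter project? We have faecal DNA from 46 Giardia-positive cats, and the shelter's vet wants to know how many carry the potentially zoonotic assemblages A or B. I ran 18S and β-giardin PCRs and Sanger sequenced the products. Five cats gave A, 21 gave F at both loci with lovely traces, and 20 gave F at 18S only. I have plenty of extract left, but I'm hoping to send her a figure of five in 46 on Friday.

The usual approach is to count two clean F sequences as a negative, but each PCR can favour one assemblage in a mixed infection. Both of yours often miss B, so a cat carrying F and B could give exactly those traces. For now, you have five positives and 41 undetermined cats.

Run glutamate dehydrogenase (GDH) PCR on all 46 extracts, including the 21 concordant ones. It can reveal B that the other loci miss, although most samples may fail to amplify. Consider adding A- and B-specific PCRs, since β-giardin can miss A too. The evidence for these preferences is limited and primers differ, so test your panel on known mixtures of F with A and with B.

Score a cat "yes" if any locus reliably shows A or B. Disagreement probably means a mixture, but repeat surprises, because contamination or recombination can also cause it. Score "no" only where assays able to reveal both assemblages in mixtures have worked. Everything else stays undetermined.

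On Friday, report "at least five in 46", with the number still unresolved.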